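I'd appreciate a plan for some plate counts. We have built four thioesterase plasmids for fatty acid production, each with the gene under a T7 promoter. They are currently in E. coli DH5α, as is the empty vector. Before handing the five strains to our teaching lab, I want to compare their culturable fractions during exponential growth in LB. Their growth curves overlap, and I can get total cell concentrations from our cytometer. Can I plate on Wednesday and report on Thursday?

Yes, that schedule is fine. Next-day counts become misleading when bacteria are stressed by a product they are making. In that situation, colonies may continue appearing for some five days, at different rates even in similar strains, and a slow strain can turn out to be the better survivor. You would then have to follow each strain's count until it stopped climbing.

Your genes are under T7 promoters, though, and DH5α has no T7 RNA polymerase. These cells are carrying the plasmids without overproducing fatty acids, which fits their matching the empty vector's growth. An ordinary overnight count will answer your question.

1. On Wednesday, grow three independent cultures of each strain to the same mid-exponential optical density.
2. Take one well-mixed sample from each culture. Use part of it to measure total cells/mL on the cytometer, and dilute the rest promptly so that both measurements describe the same moment.
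3. Make tenfold serial dilutions in sterile saline, changing tips at each transfer. Spread 0.1 mL of the 10⁻⁴, 10⁻⁵, and 10⁻⁶ dilutions on nonselective LB agar. Include a plate with saline alone to check for contamination.
4. Incubate the plates upside down overnight at 37°C.
5. On Thursday, count plates bearing roughly 30–300 colonies. Calculate CFU/mL by dividing the count by 0.1 mL and by the dilution written as a fraction.
6. Divide each CFU/mL value by its matching total cells/mL. Report the mean and spread for each strain beside those of the empty vector. Healthy cultures should come near one colony per cell, so check your dilutions and cytometer gating if all five are far from that.

You can send the results that afternoon and discard the plates as usual.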